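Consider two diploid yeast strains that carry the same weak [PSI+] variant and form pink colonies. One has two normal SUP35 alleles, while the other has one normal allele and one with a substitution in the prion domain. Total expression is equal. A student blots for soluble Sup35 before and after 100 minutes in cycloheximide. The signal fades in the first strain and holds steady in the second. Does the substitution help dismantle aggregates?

Each band records a balance between protein leaving aggregates and protein joining them. With synthesis blocked, the soluble pool S follows dS/dt = release − k × ends × S, where k is the conversion rate constant. Weak variants fragment slowly, so capture dominates and S falls. A steady band may therefore represent enough extra release to cancel that entire fall, and waiting for a rise would miss it.

To decide, sample at least five cultures of each strain, then divide them between cycloheximide alone and cycloheximide with 3 mM guanidine hydrochloride to inhibit Hsp104. Measure soluble Sup35 by gel entry after incubation in 2% SDS at 53°C, and calculate R = soluble after / soluble before.

Two differences need statistical support. The mutant's R must exceed the wild-type R, and guanidine must lower the mutant's R so that the decline returns. The second shows that the soluble protein can still be captured. Together they indicate enhanced resolubilization even if the colonies stay pink, although they establish neither a release rate nor net clearance.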